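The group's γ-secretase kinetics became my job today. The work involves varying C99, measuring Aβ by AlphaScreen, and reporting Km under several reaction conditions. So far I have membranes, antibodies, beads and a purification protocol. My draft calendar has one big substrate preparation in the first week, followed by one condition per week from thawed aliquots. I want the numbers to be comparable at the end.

On reflection, that calendar gives every condition substrate of a different age. C99 held at −80°C can go on delivering high rates at saturation while the low points start to lag or jump, particularly after the first week. Any change in Km might then reflect freezer time.

I will instead book a purification for every run, begin the reactions the moment the protein is neutralized and measured, and put the conditions I am comparing in the same run.

What would convince me that the readings are sound? A straight standard line would not, because synthetic Aβ misses the apparent aggregation that lets one clump link both beads. I need to dilute the reactions themselves in series, concentrating on those with little substrate and keeping C99 equal between samples and standards. I will accept a range where concentration × dilution factor is constant within replicate error. Without one, I remake the substrate.

I should not treat six days as safe, either. The one-week figure is just one group's observation, so any frozen tube gets this test first.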